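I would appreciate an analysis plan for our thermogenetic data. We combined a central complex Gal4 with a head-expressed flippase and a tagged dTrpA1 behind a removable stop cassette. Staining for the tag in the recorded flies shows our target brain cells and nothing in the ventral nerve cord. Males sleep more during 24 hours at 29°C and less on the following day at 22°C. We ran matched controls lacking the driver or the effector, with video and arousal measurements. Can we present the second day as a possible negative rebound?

Yes, provided the effects hold against your controls. The reading becomes doubtful when a driver puts the activator in both brain and cord, because brain neurons may induce sleep while cord neurons cause the later decrease. That situation calls for a repeat with tsh-Gal80, testing each phase separately. Your staining shows that the channel is already absent from the cords of the very flies you recorded, so that cross would remove nothing relevant.

Proceed with the standard analysis.

1. Total each fly's sleep over matching clock hours for baseline, activation and recovery.
2. For each of the last two periods, calculate (experimental sleep − its baseline) − (control sleep − its baseline). This accounts for the shared response to temperature.
3. Test against each control and give confidence intervals.
4. Plot the time course, and include the video and arousal data as evidence that the inactivity is sleep.

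Show the staining beside the behaviour. Describe the decrease as consistent with a homeostatic negative rebound, bearing in mind that the pattern alone does not prove the mechanism.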